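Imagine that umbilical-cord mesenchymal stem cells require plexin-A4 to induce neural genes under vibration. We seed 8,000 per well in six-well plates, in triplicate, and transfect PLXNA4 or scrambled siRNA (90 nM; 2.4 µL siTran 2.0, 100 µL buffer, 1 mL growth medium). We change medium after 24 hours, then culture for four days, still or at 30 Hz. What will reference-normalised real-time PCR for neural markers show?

I'll start with the cells that supply the RNA. Eight thousand in a six-well dish is about 830 per square centimetre, which is very sparse for transfection, so 24 hours with 90 nM siRNA could kill some. However, the reagent volume is modest, exposure is in growth medium, and these stem cells normally expand well from low density. The scrambled wells receive the same treatment, so general toxicity would not selectively remove induction from the PLXNA4 wells. It would have to leave too little RNA, or survivors too sick to respond in either group.

How close is that? Detached cells leave with the medium, and reference normalisation corrects for the smaller harvest. As a rough estimate, even losing half and allowing only two doublings leaves 16,000 cells, or about 150 to 300 ng of RNA before extraction losses. That is enough for a small marker panel, although rare transcripts in still cultures may approach the detection limit. Losses would have to be severe to erase the comparison. I would inspect the scrambled wells at the medium change and seed more densely if few healthy cells remain.

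Could the silencing fade before harvest? Division dilutes siRNA, and these cells have room to divide. Still, five days is within the usual useful span of transient knockdown, and suppression should be strongest during the first days of vibration. Some recovery would leave partial induction, but is unlikely to restore all of it. Measuring PLXNA4 in the same RNA will show how much knockdown remains.

Given the assumed requirement, I expect vibration to raise normalised neural marker expression in scrambled cells, while PLXNA4-silenced cells show a much smaller rise, staying near their still controls. Both still groups should remain low.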